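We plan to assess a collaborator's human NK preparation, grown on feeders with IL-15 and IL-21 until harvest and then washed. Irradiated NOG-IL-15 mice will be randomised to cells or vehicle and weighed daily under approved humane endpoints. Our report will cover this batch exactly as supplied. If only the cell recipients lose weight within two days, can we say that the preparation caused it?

Your cells go directly from stimulation into a test, and earlier conditions can follow living things into new surroundings. Mice housed alone before watching others learn fear can later freeze less themselves, for unknown reasons.

NK cells grown your way can cause early, donor-dependent weight loss, probably through residual activation, and 2–4 final days without cytokines can prevent it. That history would mislead you if you attributed the loss to NK cells generally, or judged the donor unusable.

But your claim concerns this batch as supplied, and its activation is part of what you are assessing. Both groups share the irradiation and injection, so a clear difference would support your conclusion. Resting the cells would test a different preparation. Inject them as planned, and report the weight change against vehicle for that batch and dose.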